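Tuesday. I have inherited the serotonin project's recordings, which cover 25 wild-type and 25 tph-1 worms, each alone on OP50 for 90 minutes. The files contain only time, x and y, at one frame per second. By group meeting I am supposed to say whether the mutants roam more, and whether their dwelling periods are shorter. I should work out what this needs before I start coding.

A hidden Markov model fits the question, but my default Gaussian emissions would let one bad centroid manufacture a roaming bout. Logging speed won't cure that. Minutes of dwelling could crumble into seconds, so I need Student's t, with five degrees of freedom and its scale matrix set to three-fifths of the covariance.

Do I want turning angle? It is mostly reversals and low-speed jitter, so I'll give each state a reversal probability instead, counting negative v₁·v₂ as a reversal. Acceleration stays, because it follows speed closely mainly during dwelling. I'll use |v₂−v₁|/Δt, flipping the minus to plus on reversals. Speed and acceleration both get asinh(value/noise), so I must film an immobilized worm.

I'll split a one-state fit into slower and faster copies, then repeat forward-backward and weighted-moment updates. Covariance stays pooled and switching stays at 1/86,400 per frame until convergence, followed by one free pass.

Shuffling frames and refitting should nearly eliminate switches. Before quoting durations, I'll vary that penalty. I'll compare genotypes under common definitions, but also fit worms individually, in case mutants simply roam at another speed.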